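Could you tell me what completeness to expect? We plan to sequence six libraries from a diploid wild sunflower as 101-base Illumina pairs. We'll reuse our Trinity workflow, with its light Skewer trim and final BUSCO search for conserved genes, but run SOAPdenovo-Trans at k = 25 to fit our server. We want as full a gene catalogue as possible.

You're carrying a setting that suits one program over to another. When working ranges differ, the newcomer can look poor simply because it is outside its own. Microbiologists meet this with indole, which can shield bacteria from an antibiotic: a mutant may seem unprotected at the parent strain's dose, yet be protected at a different one.

Your inherited dose is the Skewer trim. Gentle trimming helps Trinity a little, but with SOAPdenovo-Trans at k = 25 you may recover only about half the BUSCO genes that stricter cleaning would give. Residual errors or adapters are probably responsible, though you could easily blame shallow sequencing.

Change the trimming when you change the assembler. Correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, accepting the loss of nearly a quarter. Try k = 21 and multiple k-mers on the survivors too. Those settings can equal or surpass Trinity, so borrow a larger machine for one Trinity run and compare.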